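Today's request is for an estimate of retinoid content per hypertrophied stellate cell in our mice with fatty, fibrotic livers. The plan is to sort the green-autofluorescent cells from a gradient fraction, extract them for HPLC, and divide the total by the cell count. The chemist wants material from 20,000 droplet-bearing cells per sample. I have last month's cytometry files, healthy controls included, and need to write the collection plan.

I should collect the medium side-scatter band of the green-bright cells, with a firm ceiling above it. The top band sounds richest in droplets, but it mostly delivers opaque cells with diffuse fluorescence. They would pass a purity rerun, and my HPLC figure would then mainly describe cells without discrete droplets.

To see the bands, I need side scatter on a linear axis, ideally from the 561 nm laser, against log green. My green floor goes above the healthy and dim cells. Old files cannot show me morphology, and the evidence for this boundary is slim, so I will test-sort both bands and score 100–200 cells each by phase contrast and fluorescence. The ceiling belongs where opaque cells start to outnumber the rest.

Even then, I expect only about half to be intact. For 20,000 intact cells I need at least 20,000/(f × r) events, with f my counted intact fraction and r my measured recovery. That means 40,000–60,000 before handling losses. I will extract the same day and report f beside each result, because this bulk average will still include opaque cells.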